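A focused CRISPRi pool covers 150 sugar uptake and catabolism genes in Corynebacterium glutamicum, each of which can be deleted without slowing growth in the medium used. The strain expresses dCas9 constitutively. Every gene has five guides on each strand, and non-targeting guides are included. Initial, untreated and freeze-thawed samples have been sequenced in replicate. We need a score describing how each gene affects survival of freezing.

The score follows from how guides reach the final sample. Untreated abundance reflects starting abundance and growth, while stressed abundance also reflects survival. Dividing the frequencies cancels the starting term, giving S = log2(freeze-thawed/untreated).

Which guides should contribute? Those pairing with the coding strand repress strongly and give the clearest signal, provided their cells remain in the pool. That condition fails for highly dosage-sensitive essential genes, such as ribosomal genes, whose phenotypes must be recovered from mild template-strand guides. Here, however, every target can be lost without a growth cost. Strong guides should persist, and slight repression should be nearly neutral, so there are no missing genes to recover.

Use the ordinary coding-strand analysis. Set a count cutoff where replicate agreement deteriorates, and average S for each gene with at least two passing guides. Leave template-strand guides out, since they would dilute the effect. Non-targeting guides describe variation without knockdown, so Z = (gene mean − non-targeting mean)/non-targeting standard deviation. Compare each gene's guides with those controls by a Mann-Whitney test, correcting for multiple testing. Positive scores suggest protection and negative scores suggest sensitization, which colony counts can confirm.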